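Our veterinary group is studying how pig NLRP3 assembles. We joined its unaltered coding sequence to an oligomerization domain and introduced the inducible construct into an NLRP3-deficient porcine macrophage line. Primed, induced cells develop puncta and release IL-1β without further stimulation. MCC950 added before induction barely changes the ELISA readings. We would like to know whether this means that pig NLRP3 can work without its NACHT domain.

Work backward from the reading. Cytokine release will persist under MCC950 if the drug is ineffective in these cells, if the tag assembles pyrin domains without help from NACHT, or if NACHT is working but can no longer be held closed.

The last explanation deserves particular attention because the fusion forms puncta and fires unprovoked. Scaffold-driven clustering probably destabilizes the very conformation that MCC950 preserves. Neither a native sequence nor pretreatment protects against that, so your result cannot show that NACHT is dispensable. Each explanation does, however, make its own prediction.

First, an ineffective drug should also fail against unfused protein. Titrate 0.1–10 µM MCC950 on wild-type pig NLRP3 activated with nigericin. Include mouse R258W, which is spontaneously active yet sensitive, to check the trigger-free schedule.

Second, a working NACHT domain should remain vulnerable to other kinds of inhibition. Borrow starting ranges from mouse cells: 1.5–6 µM CY-09, 0.5–2.5 µM oridonin, 0.1–0.5 µM RRx-001 and 0.3–1.25 µM of the indirect inhibitor G5. Give each half an hour before LPS and inducer, then collect medium roughly 11 hours later. Divide treated release by the same construct's vehicle release and multiply by 100.

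Third, a compound that merely harms cells or blocks priming or downstream events should also inhibit a trimerized pyrin domain, which recruits ASC without NACHT. Run that construct in parallel and discard any dose that suppresses it.

Fourth, true bypass should need no ATP binding. Introduce a Walker A mutation into the fusion and confirm comparable expression.

If the MCC950 controls respond, the alternative compounds suppress the fusion and the mutation silences it, conclude that it is MCC950-resistant but NACHT-dependent. If neither compounds nor mutation affect it, suspect simple pyrin domain crowding.

This reasoning comes from a small set of engineered proteins in mouse macrophages, without direct measurement of conformation or drug binding. Your comparisons will show whether the pattern extends to pigs.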